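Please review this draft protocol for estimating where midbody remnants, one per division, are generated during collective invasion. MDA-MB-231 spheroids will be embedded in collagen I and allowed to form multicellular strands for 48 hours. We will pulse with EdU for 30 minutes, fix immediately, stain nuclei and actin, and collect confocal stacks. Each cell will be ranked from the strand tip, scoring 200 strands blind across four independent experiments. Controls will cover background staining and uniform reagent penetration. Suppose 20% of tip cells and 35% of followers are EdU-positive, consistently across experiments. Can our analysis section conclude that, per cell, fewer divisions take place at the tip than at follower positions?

Let's put what we measure next to what we want. A 30-minute EdU pulse tells us which cells are in S phase at fixation. A midbody remnant comes from cytokinesis and abscission, several hours later. Blind scoring, 200 strands, four experiments and the penetration controls give us good reason to trust 20% versus 35%, so the question is whether that difference carries over to divisions.

First, the labeled fraction is roughly the division rate multiplied by the duration of S phase. If S phase lasted six hours at the tip and ten and a half in followers, both groups would give about 0.033 divisions per cell per hour. We have no particular reason to expect that large a difference, but we haven't measured it either.

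More seriously, we are assigning each future division to the position the cell held during S phase. MDA-MB-231 cells move within strands and exchange the lead on a timescale of hours, comparable to the time needed to finish S and pass through G2. A labeled follower could therefore move forward and divide at the tip, while a labeled leader could fall back. If cells preferentially take the lead in G2, we would see fewer EdU-positive tips even with equal or more frequent division there. Evidence for such a G2 preference is mixed across labs, but if it holds in our strands, replication would simply reproduce that bias. Counting mitotic figures in our stacks gets closer to the event, but with mitosis occupying a few percent of the cycle, 200 tips would give us only a handful.

So we cannot draw that conclusion, because there is a real risk of assigning divisions to the wrong position. The EdU result supports only a lower S-phase fraction at the tip. To locate remnant generation, we should make live imaging with nuclear and midbody markers the primary assay, record each cell's rank as it divides, and compare divisions per cell-hour spent at each position.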